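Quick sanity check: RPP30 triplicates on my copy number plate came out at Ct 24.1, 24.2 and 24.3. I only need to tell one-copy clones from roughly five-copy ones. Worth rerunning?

No, there's no need to rerun. A standard deviation of 0.1 Ct is good replication and amounts to about 7% in quantity. One copy versus five is a difference of about 2.3 cycles, far beyond that scatter.

Provided the vector replicates are similarly tight and the no-template control is clean, go ahead and call the clones. Subtract each clone's mean RPP30 Ct from its mean vector Ct, and the five-copy clones should come out about 2.3 lower than the one-copy clones. A known single-copy sample is the best anchor if you have one. Otherwise, remember that a diploid cell has two RPP30 copies, so with comparable assays, one vector copy appears about a cycle after RPP30 and five copies about 1.3 cycles before it.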